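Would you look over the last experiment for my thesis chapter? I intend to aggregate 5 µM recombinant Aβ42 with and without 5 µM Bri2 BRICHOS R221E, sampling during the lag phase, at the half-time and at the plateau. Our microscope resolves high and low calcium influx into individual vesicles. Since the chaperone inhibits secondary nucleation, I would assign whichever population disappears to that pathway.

Expect the high-influx signal to disappear, but don't assign it on that basis. BRICHOS R221E suppresses those Aβ42 oligomers in this assay even when added after they form.

Check this by dividing your untreated half-time sample. Incubate briefly with 5 µM chaperone or buffer, then count each population, running chaperone alone as well.

Once you see the drop, turn to three other tests. Fit both populations with fibril curves at 2, 3 and 5 µM, including primary nucleation. Compare unseeded runs with runs given sonicated seeds at 1.5% of monomer, which yield mainly low-influx events. Finally, treat 3 µM peptide with 0, 5 and 20 µM M1, an unrelated secondary-nucleation inhibitor that leaves high-influx events dominant.

The student writes back, "Does anyone know why it stops oligomers that are already there?"

The adviser replies, "It probably binds them directly, but that explanation isn't settled. The loss of activity happens whatever the cause, and it is enough to undermine your inference. Run the three tests, and put an origin in the chapter only if they agree."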